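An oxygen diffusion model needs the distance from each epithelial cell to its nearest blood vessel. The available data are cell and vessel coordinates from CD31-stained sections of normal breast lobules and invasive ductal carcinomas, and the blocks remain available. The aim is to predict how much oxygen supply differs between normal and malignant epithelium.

A vessel acquires coordinates only when its marker is detected. Carcinoma vessels generally display CD31 without CD36, but most normal lobular capillaries can display CD36 without detectable CD31 or von Willebrand factor. Omitting vessels can only lengthen nearest-vessel distances, so CD31 maps can make normal lobules seem poorly supplied.

It follows that you should co-stain and measure distances to vessels bearing either marker. Exclude adipocytes, and validate CD36-only profiles by laminin sheaths and single-file red cells. Because findings vary across laboratories, compare distances with and without those profiles before modeling.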